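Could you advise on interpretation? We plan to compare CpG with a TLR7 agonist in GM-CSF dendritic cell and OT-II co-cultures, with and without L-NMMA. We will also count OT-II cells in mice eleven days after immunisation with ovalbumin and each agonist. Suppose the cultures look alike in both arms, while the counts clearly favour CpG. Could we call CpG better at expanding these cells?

Your cultures interrupt one suppressive process and record only net growth. When two processes each impose arrest, such a test can leave everything looking equally poor. Here the agonists induce both nitric oxide and prostaglandin E2, and L-NMMA removes only the former. Relieving suppression takes 10 μM indomethacin as well, and even the rescued order can differ from the order in animals.

For that to spoil your conclusion, however, the ranking would have to rest on the cultures. Yours rests on expansion in immunised mice at day eleven, the very measurement against which culture rankings are checked. A tie in the dish cannot overturn it.

So yes, compare the counts as usual, with each mouse as a replicate, and report that CpG gives greater OT-II expansion at the doses used.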